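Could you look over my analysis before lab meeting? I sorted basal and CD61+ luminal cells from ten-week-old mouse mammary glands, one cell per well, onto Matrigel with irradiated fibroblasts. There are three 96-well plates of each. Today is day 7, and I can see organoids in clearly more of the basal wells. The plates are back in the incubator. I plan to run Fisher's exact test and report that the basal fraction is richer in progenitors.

Hold that conclusion. Luminal progenitors often make clones too small to see, so inspection can miss about half of them while catching most basal ones. That alone could produce your difference.

Dissociate every well separately today, including those that look empty, and replate each into an adherent colony assay. Count epithelial colonies after 6–7 days, calling the original well positive if it gives any. Run your test on positive wells out of wells assayed. Then report output per positive clone separately, as colonies divided by the fraction of the harvest plated.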